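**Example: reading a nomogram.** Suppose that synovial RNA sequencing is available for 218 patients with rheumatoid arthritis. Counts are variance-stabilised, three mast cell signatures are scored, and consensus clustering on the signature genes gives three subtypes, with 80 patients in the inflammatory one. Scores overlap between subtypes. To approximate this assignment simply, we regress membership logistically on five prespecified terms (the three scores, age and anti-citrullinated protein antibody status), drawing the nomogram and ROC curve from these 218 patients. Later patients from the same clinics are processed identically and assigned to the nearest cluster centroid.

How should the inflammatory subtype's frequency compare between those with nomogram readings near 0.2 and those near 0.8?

A nomogram reading is a fitted probability of subtype membership, so the issue is whether those probabilities carry over to later patients. Fitting and evaluating on the same 218 people makes performance look somewhat better than it is. However, 80 inflammatory cases for five prespecified terms gives 16 events per term, and overlapping scores make complete separation unlikely. As a rough estimate, the coefficients might need shrinking by 5–10%, moving 0.2 to about 0.22 and 0.8 to about 0.78. Overfitting would have to be several times greater to alter the comparison materially.

There is also circularity, since the scores and clusters derive from the same genes. That would undermine a claim that the ROC curve independently validates the subtypes. Here the aim is only to approximate the assignment, for which shared information is appropriate, and later patients come from the same clinics and are assigned using the same processing and centroids.

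The inflammatory subtype should therefore occur in about one in five patients reading near 0.2 and four in five reading near 0.8. That is roughly a fourfold difference, probably slightly smaller in later patients.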